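Mouse TMC1 has seven lysines facing out of the cell, so you would expect a lysine-reactive label to find this channel protein at the surface. It labels poorly, even when it is there and carrying current. Those lysines are probably pressed against the membrane or paired with opposite charges.

Now picture lipids dried onto a sheet, and a protein that binds them. Coat the sheet with blocking protein beforehand, and that binding can disappear, possibly because the bulky coat stands over the tiny lipids.

In both, the target is present, and the reagent apparently can't get at it. Keep that in mind for this problem.

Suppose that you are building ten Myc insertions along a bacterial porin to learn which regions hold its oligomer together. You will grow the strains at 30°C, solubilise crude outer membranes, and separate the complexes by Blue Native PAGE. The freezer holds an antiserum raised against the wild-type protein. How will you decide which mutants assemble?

In a crude mixture you need a probe, and so you too depend on access. For lysines and lipids, read epitopes. For the membrane and the coat, read the subunits next door. An insertion might remove the best exposed epitope, leaving others that are reachable only in smaller forms. Your errors would run towards too many assembly defects.

That explanation is unproven, but we do know that a polyclonal can show a mutant's small species while missing its full-size complex. And you can't simply change the order of addition, as with the blocker, because these neighbours belong to the structure.

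So make two native blots from each extract, and titrate antiserum on one and anti-Myc on the other. The tag antibody can also miss a working channel, so test complementation of a null strain, preferably at native expression. Reserve "impaired assembly" for mutants in which both antibodies see only smaller forms and function suffers too.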